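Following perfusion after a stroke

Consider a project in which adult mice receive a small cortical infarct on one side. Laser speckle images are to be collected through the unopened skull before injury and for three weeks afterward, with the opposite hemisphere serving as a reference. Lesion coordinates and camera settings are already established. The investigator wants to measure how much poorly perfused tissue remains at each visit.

The usual first choice is to coat the bone with cyanoacrylate or clear methacrylate cement. Both harden unprompted and often retain bubbles or drying defects. These permanent patches look black on flow maps, where they could pass for ischemia.

The optical adhesive NOA61 is preferable because it remains workable until UV exposure. Once the head plate glue has dried for ten minutes, put a small drop centrally on clean, dry skull, add a coverslip and fill from the edges. Remove all bubbles under magnification. Only then shield the eyes and cure until solid, roughly two to five minutes at 310–330 nm, with a lamp tested on a spare drop. Omit chemical clearing: EDTA offers no measurable gain in visible vessels, while urea with detergent usually gives way to clouding within weeks.

Experience varies between laboratories, and use in stroke needs local validation. Map artifacts before injury, exclude them along with their contralateral reference pixels, and inspect uninjured animals weekly, since mild haze can develop after two weeks.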